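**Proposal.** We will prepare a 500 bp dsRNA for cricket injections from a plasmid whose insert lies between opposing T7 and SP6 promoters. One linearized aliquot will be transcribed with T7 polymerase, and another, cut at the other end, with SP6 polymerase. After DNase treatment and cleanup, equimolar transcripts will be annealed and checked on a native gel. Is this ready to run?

**Review.** The map resembles a known low-yield design, with transcription aimed into one insert from both sides. When two opposing T7 promoters fire in one tube, they give three- to sevenfold less dsRNA than outward-facing promoters with separate target copies, probably because the polymerases get in each other's way.

Such interference requires traffic in both directions on the same molecule. Here each tube contains one polymerase, which recognises only its own promoter, so the opposite promoter stays silent. The strands first meet after transcription has finished. No redesign is needed, and the two reactions and annealing can proceed as written.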